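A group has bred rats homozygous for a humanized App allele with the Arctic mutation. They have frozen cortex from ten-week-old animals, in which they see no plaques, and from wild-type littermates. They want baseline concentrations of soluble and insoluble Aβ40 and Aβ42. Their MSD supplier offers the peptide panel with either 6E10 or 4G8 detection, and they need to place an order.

A choice made from the epitope map would reject 4G8, and might thereby discard the more sensitive kit. The Arctic substitution lies in the 4G8 site and spares the 6E10 site, but consider how a reading arises.

At low concentrations, signal is approximately S = B + kaC/D. Here B is background, C is the extract concentration, D is the dilution factor, a is the fraction of peptide with its epitope present and accessible, and k is the response per unit of that peptide. If quantification requires a margin M above background, the lowest measurable concentration is MD/(ka).

The mutation may reduce k, but it need not reduce it to zero, and the kits also differ in M and a. For instance, 4G8 can see N-terminally truncated peptides that 6E10 misses. The map therefore cannot rank the kits, and neither can synthetic peptides alone. You need extracts.

1. Homogenize cortex in Tris-buffered saline, spin at 100,000 g for one hour, and keep the supernatant. Extract the pellet in 5 M guanidine for three hours.
2. Pool each fraction and run identical dilution series on both kits, starting with neat supernatant and 1:20 guanidine extract.
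3. Match guanidine in the standards, which means 250 mM at 1:20.
4. For Aβ40 and Aβ42 separately, choose the kit that quantifies at the greatest dilution with acceptable linearity and spike recovery.

If only one kit is affordable, try 4G8, which also reads the littermates' rodent Aβ. It is reportedly the more sensitive in young homozygous Arctic mouse brain, although that evidence is thin and needs checking in rats.

Finally, a reading against ordinary standards equals fC, where f is an unknown detection factor. Report Aβ42/Aβ40 too, since a shared f cancels, and calibrate with matching synthetic peptides before comparing concentrations between genotypes.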